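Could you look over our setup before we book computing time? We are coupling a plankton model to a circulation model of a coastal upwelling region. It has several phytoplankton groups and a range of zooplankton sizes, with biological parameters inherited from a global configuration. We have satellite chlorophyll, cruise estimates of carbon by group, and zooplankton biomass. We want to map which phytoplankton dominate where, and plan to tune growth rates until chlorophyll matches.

Before tuning growth, check how grazing shuts down when food is scarce. If all grazers share one refuge, tiny cells can dominate even the coast, leaving diatoms scarcest while chlorophyll looks reasonable. The likely cause is overprotection of the best nutrient competitors. Shifting the shared value is unlikely to help, so make it depend on size.

1. Sum each grazer's prey biomass, weighted by size preference, to get F.
2. Set its threshold to T = a·V^0.27 mmol C/m³, with grazer volume V in µm³ and a = 0.012.
3. Take X = max(F − T, 0).
4. Divide specific ingestion, gmax·X/(X + k)·(1 − exp(−ΛX)), among the prey. Here gmax is the maximum rate, k is the half-saturation constant and Λ = 1 m³/mmol C.
5. Rerun with a = 0.025 and with a shared threshold, changing nothing else.

Choose using your cruise data on cross-shore composition, seasonal succession and the zooplankton-to-phytoplankton carbon ratio. That check matters because the scaling has support from only one regional model.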